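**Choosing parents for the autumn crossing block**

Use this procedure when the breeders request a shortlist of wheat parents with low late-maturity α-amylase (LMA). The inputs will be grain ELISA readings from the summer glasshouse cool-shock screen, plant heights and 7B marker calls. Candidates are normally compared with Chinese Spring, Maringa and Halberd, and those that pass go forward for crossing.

1. Compare shocked with unshocked standards before approving any parent. Summer shocks can turn these resistant wheats positive, loosening the cutoff so that susceptible parents could enter the block. This is known from one glasshouse site and laboratories disagree, so check every run. Allow about four pots per standard, shocking half the tillers, and treat Hartog, Janz and a susceptible semi-dwarf identically.

2. Confirm that the run is readable. Repeat it if even the shocked susceptible stays low, because induction is in doubt. Investigate sprouting, stress or assay background if unshocked standards are high.

3. Retain standards that stay low, since they are not inflating the cutoff. Otherwise, try shocked Hartog and Janz, a fallback resting on practical experience. Both must remain close to their unshocked readings while the susceptible reads high.

4. Retest failing tall candidates unshocked. The fallback may reject resistant ones, whereas susceptible tall wheats express LMA unaided.

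5. Shortlist passing parents without relying on exact rank, which can change between summer and winter. Favor resistant 7B alleles, because carriers average the least LMA even after summer shocks.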